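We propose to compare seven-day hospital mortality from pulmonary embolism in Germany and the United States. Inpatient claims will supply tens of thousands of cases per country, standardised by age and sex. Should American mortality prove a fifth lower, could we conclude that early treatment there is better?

Chance is little concern with so many cases. However, you analyse only what a routine sorting step retains, and such steps can discard the very thing being sought. Biochemists who chill the protein BAFF with its soluble receptor and keep only the liquid lose nearly all the complex, which precipitates in the cold for unknown reasons.

Your discard is the patients never admitted. If it holds rapid deaths, American mortality will read low, especially over just seven days. That is established for infarction and needs checking for embolism.

So you could not yet credit treatment. Germany normally bills deaths shortly after arrival as inpatient stays, whereas American billing may leave them out, penalising the fuller record. Please count American emergency deaths without admission that list embolism first, and add them to numerator and denominator. If they are unobtainable, exclude all same-day stays in both countries, and report how much of the gap remains.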